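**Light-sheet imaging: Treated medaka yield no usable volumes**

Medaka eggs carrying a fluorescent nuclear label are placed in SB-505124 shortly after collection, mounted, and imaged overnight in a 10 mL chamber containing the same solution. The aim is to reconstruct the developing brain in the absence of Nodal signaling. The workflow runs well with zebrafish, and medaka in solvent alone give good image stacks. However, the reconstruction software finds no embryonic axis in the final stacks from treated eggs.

Withhold SB-505124 until the embryos are blastulae, and then apply it at 7.5 µM. Freshly collected eggs have usually not reached that stage, and medaka exposed so young are prone to disintegrate even though zebrafish cope. The software may have no embryo to find. Reducing laser power or changing detection thresholds leaves the early exposure in place, and lowering the dose alone is not known to prevent the loss.

**To correct the run:**

1. Inspect the raw stacks for tissue breakup, and look up the stage at which the drug was added.
2. Clean the chamber and holders. Make sure that the collection dishes and mounting material contain no inhibitor.
3. Part fresh eggs with forceps without removing the chorions. Incubate them at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.
4. Select stage 10–11 embryos under a stereomicroscope, roughly 6–8 hours after fertilization. Reject younger ones. Finish mounting and dosing before gastrulation, by which time Nodal has already signaled.
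5. Calculate the addition as chamber volume × desired concentration ÷ stock concentration. A 10 mL chamber takes 7.5 µL of 10 mM stock. Maintain exposure throughout, and mount solvent controls identically for imaging in a drug-free bath.
6. Acquire at 28 °C every 5 minutes, from approximately hour 8 to hour 45 of development. Reserve judgment until late segmentation.

**To confirm the fix:** Treated specimens should hold together while showing absent somites, gross central nervous system abnormalities and, in many cases, cyclopia. List any that break up separately. Where defects are faint, retune the dose without advancing the start.

**If trouble persists:** These settings derive from plate cultures of a single strain, and the cause of the breakup has not been identified. Check combinations of starting stage and concentration in your own mounts, noting survival and morphology for each.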